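A collection step undercounts any target that settles outside the fraction collected. Bacteria on seedling roots provide one example. Strains that clump build thick films, much of which shears away when the roots are rinsed. Colony counts from washed roots can then make an excellent colonizer look ordinary.

Cell migration assays provide another. Cells crawl through a porous membrane and are counted on its underside, but in long assays some drop into the well beneath. A treatment that loosens their grip can appear to slow them. Both assays measure only what stayed put.

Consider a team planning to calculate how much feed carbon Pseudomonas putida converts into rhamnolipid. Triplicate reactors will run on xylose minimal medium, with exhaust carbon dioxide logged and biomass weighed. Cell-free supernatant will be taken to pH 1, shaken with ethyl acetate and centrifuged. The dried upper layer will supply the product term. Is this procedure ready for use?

The product term rests on a single retained fraction, and material held outside it will vanish from the accounts. The upper layer corresponds to the washed root, and the interphase between the liquids to the discarded rinse. This layer, probably protein with trapped rhamnolipid, is heavy at pH 1. Conversion will read low, and the missing carbon may be blamed on unknown by-products.

Unlike fallen cells, the lost product has no established method of retrieval, so prevention comes first. Adjust to pH 3.0, where the interphase is slight in this system; it thickens at both pH 1 and pH 6. Shake five volumes of supernatant with one of solvent for 30 minutes. Because the water can lose over 98% without the solvent gaining nearly as much, determine recovery by HPLC as organic mass divided by starting mass, using measured phase volumes.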